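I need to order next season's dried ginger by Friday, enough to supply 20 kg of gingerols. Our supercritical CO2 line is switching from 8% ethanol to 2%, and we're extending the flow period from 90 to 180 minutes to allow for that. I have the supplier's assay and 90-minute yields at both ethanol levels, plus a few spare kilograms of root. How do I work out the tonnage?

The level at which an extraction stops yielding can depend on the fluid as well as the root. Neither the supplier's assay nor your old recovery therefore tells you what 2% ethanol will deliver, and using them could leave you short.

Before ordering, run the spare ginger at both ethanol levels for 180 minutes, matching production's solvent flow per kilogram. Assay fractions every 30 minutes against standards. Fit each cumulative curve to Y = A × (1 − exp(−kF)), where F is solvent passed per mass of ginger, and keep the plateaus separate unless the curves meet.

Now multiply your existing 2% yield by the ratio of the 180-minute to the 90-minute yield on the new 2% curve. With that result in grams per kilogram, you need 20,000 divided by it, in kilograms of root, plus your normal allowance for losses.

Experience varies between labs: the second period may add barely a tenth, or close most of the gap. Check yours, and if it stalls, re-extract at 8% to see what you would be discarding.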